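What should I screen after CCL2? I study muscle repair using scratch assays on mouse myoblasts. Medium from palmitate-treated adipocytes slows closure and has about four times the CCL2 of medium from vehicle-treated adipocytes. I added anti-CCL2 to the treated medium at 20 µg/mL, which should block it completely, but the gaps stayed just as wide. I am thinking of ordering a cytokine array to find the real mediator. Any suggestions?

Keep CCL2 on your list for now. Your vehicle medium contains it too, and that lower amount may help myoblasts migrate. If excess slows them and complete removal also slows them, you would get exactly this result.

Repeat the scratch assay with no antibody and with twofold dilutions from 20 down to about 0.08 µg/mL. Put the entire series into both media, with matching isotype concentrations and a serum positive control. You are looking for a dose that leaves roughly the vehicle level of CCL2 active.

Score percentage closure and calculate (treated with antibody − treated with isotype)/(vehicle with isotype − treated with isotype). Choose the lowest dose giving nearly 1 without slowing the vehicle wells, and retest it and adjacent doses with new batches.

Recovery at middle doses that vanishes at high ones, with slowed vehicle wells and inert isotype, suggests you overshot. This idea rests on sparse trophoblast evidence, so check whether graded recombinant CCL2 in vehicle medium slows your cells. If lower and intermediate antibody doses also fail, order the array.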